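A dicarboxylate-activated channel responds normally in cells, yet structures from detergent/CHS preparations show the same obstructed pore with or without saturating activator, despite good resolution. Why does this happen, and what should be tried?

Suspect the CHS first. Its sterol can lodge in lateral openings of the pore while its succinate occupies the dicarboxylate site, which may trap a lipid-plugged state. Saturating activator is no safeguard, because CHS concentrates in micelles. Micelles also strip lipids and remove bilayer forces, so activator can bind without opening the gate. Good resolution only tells you that this state is well ordered.

First inspect the obstruction and activator site in unsymmetrised maps, since symmetry exaggerates density on the axis. Look for sterol head groups touching the site's arginines. Elongated density separate from the protein suggests lipid or detergent, whereas continuous density suggests a gate or terminal plug. Bound activator beside a shut gate points to failed coupling or desensitisation, though CHS could still occupy another site.

I would work through these causes in order:

1. CHS competes with activator. This is plausible mainly if the site is accessible from the membrane, and needs testing. Omit CHS from solubilisation onward, keeping everything else fixed. Collect apo and activated datasets from the same preparation, and classify on pore and lipid density, since plugged and unplugged backbones can look alike.

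2. The micelle favours closure. Purify in GDN without CHS and reconstitute into roomy nanodiscs, such as MSP1E3D1 or MSP2N2, using soy polar lipids or 3:1:1 POPC:POPE:POPG.

3. Something from the cell is missing. Opening may also need voltage, permeant ions, PIP2 or a partner. Test excised patches, and if activity runs down, add back candidates. Match the sample's ions and pH to the recordings, and neutralise the activator stock, since millimolar dicarboxylic acid can overwhelm the buffer.

4. The open state is rare or brief. If currents decay during sustained application, add activator seconds before plunging. Try focused classification without alignment on the existing particles, using symmetry expansion to catch individual subunits moving.

Before booking more microscope time, reconstitute the purified protein into liposomes and measure activator-dependent flux or currents. Recovered activity shows that the protein is competent, while none suggests damage or a lost cofactor.

If nanodiscs also give an obstructed pore, move to proteoliposomes, which can support a membrane potential, or cell-derived vesicles, which avoid detergent altogether. A mutant with high open probability, confirmed by electrophysiology, is another good fallback.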